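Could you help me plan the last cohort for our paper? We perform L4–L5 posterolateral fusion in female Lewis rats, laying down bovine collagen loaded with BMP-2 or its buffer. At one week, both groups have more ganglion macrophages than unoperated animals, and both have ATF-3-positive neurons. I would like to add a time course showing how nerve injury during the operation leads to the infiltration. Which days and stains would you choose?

Your most valuable addition is a group that has the same exposure and decortication but receives no sponge. Collagen wetted with buffer can itself bring macrophages into the ganglion and spinal nerve, probably without contacting either. Your ATF-3 staining does not exclude that, because the operation can produce the full ATF-3 response with a smaller infiltrate. Following only your present groups over time would leave the two causes mixed.

Run that group alongside both implanted groups and unoperated rats. Collect on day 1 for ATF-3, day 3 for inflammatory transcripts and day 7 for macrophages, staining for both markers throughout. Count ED1-positive cells per square millimeter in ganglion and nerve.

For each outcome, take no-sponge minus unoperated as the surgical effect, buffer sponge minus no-sponge as the implant effect, and BMP-2 minus buffer sponge as the added drug effect. If the sponge adds macrophages while ATF-3 stays similar, operative injury is an incomplete explanation.

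Until then, write that the buffer-soaked sponge probably contributes and that your design cannot distinguish it from surgery.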